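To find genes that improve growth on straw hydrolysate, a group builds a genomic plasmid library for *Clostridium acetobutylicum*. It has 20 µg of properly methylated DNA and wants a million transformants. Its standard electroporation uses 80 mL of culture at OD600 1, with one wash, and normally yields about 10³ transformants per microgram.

**1. Will the standard preparation meet the target?**

No. It should give about 20,000 transformants, which is fiftyfold too few. Dividing the same DNA among more cuvettes is unlikely to close that gap, so the cells must become more competent.

**2. What should the group change?**

Above all, it should harvest in early exponential phase, at OD600 0.2–0.25. To compensate for the thin culture, it should grow 400 mL. The cells are washed twice in ice-cold anaerobic sucrose-phosphate buffer, resuspended in 1/200 of the culture volume (2 mL) and brought to 10% DMSO. Recovery after the pulse lasts at least four hours. Yield may improve by around three orders of magnitude, perhaps because younger cells admit DNA more easily.

**3. How can the group tell whether this works in its hands?**

Laboratories report uneven results, and each change's contribution is unknown. Before using the library, the group should test both preparations with a replicating plasmid and calculate colonies ÷ (micrograms × fraction plated). Recovery times should match, because cell division can inflate counts.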